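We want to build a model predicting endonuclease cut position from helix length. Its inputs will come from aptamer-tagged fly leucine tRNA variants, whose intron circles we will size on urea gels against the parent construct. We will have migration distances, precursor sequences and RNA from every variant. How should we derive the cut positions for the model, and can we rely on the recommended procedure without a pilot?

Cuts define the intron's ends, and ligation joins those ends, so the junction records cut position. Migration need not: one helix extension slows the Broccoli-tagged leucine circle with its junction unchanged. Therefore reverse transcribe parent and variant RNA, amplify with divergent primers, sequence, and align each junction to its own precursor.

That logic needs no pilot. Sequencing excised doublet bands separately does need trying out, since carry-over can make them match, while bulk reads may represent only one band. Fit the model only to cut positions established by sequence.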